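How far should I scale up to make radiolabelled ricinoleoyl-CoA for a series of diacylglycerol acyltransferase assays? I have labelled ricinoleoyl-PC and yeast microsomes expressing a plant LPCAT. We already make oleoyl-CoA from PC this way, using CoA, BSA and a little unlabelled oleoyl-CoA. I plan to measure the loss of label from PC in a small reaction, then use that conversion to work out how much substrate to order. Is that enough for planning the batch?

The detail that matters is that your hydroxylated product will spend the incubation with yeast microsomes. Their thioesterases hydrolyse ricinoleoyl-CoA about five times faster than oleoyl-CoA without BSA. Your oleate preparation works because BSA protects that ester, but ricinoleoyl-CoA gets hardly any protection, even with unlabelled oleoyl-CoA alongside. Expect plenty of label to leave PC and only traces to remain on CoA. Scaling up will mostly buy you free ricinoleic acid.

Before ordering, establish transfer and recoverable yield separately.

1. Expose a little of each acyl-CoA to empty-vector microsomes with your usual BSA concentration to check stability.
2. Set up a pilot with 9 nmol labelled PC on freeze-dried microsomes (about 40 µg protein) from yeast lacking its own LPCAT. Add 200 nmol CoA, 1 mg BSA and 10 nmol unlabelled oleoyl-CoA in 100 µl phosphate buffer, pH 7.2. Allow one hour at 30 °C.
3. Include an empty-vector reaction and one with DTNB in excess over free thiols. This CoA scavenger should leave only traces of both products unless a phospholipase is responsible. A tube without added CoA is inconclusive, as thioesterases regenerate it.
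4. Extract with acetic acid and chloroform/methanol, retaining both phases and the denatured BSA, which carries most of the surviving ester.
5. Count free ricinoleic acid after TLC of the chloroform phase.
6. Give the aqueous phase and protein three chloroform washes. For this analytical sample, saponify, acidify, extract, separate and count.
7. Calculate transfer as (acyl-CoA dpm + free acid dpm − empty-vector dpm) / specific radioactivity. Estimate direct preparative yield from the surviving acyl-CoA alone.

For your batch, plan to recover the free acid and convert it to the CoA ester in a separate reaction, either chemically or with an acyl-CoA synthetase. Try that conversion on a small scale first, since its yield is not assured. Base your order on the free acid recovered per nmol of PC, multiplied by the conversion yield you actually obtain.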